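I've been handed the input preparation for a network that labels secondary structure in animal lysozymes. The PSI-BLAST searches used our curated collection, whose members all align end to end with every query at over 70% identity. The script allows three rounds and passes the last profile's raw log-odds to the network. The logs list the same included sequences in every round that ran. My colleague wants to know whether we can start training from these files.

Before saying yes, I should think about what the last profile represents. In a large database such as UniRef90, later rounds bring in distant relatives whose local structure can differ from the query's. That is probably why a third-round profile can predict a point or two worse than the first two stacked together. Reports on that are mixed, and I would settle it with a validation comparison if we were searching so broadly.

Here, though, the collection contains only close relatives, and the included sequences never changed. Nothing distant entered after round 1 because there was nothing distant to find. The last profile summarizes the same proteins as the first, apart from any small alignment shifts. Stacking would give me nearly duplicate columns, so I'll keep the last profile as planned.

1. I'll confirm that each query was searched at full length and that the hit limit did not truncate the results.
2. I'll check that every chain has a profile with one row per residue. Stopping before round 3 is normal when a search converges.
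3. I'll make sure the parser reads the 20 log-odds columns and skips the percentages, then attach the one-hot encoding. The scores are already raw, so strong preferences remain distinguishable.
4. I'll divide whole chains into training, validation and test sets, keeping nearly identical ones together.
5. I'll tune on the validation set with several seeds, bootstrapping over chains before trusting small differences.
6. I'll evaluate on the test set once and describe the result as accuracy within this family. A claim about unrelated proteins would need test chains below 25% identity to all training and validation chains.

I'll tell my colleague that we can train from the existing files once those routine checks pass. There is no reason to repeat the searches to recover earlier profiles.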